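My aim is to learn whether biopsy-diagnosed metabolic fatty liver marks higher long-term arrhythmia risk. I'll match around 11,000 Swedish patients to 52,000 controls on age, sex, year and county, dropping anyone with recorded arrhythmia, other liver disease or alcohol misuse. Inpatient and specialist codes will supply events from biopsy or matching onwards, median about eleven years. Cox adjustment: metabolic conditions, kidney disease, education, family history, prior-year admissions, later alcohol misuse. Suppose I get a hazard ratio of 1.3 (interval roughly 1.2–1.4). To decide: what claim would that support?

Let's put the timeline on the board and ask what brought these people to biopsy. Unrecognised heart disease can congest the liver and raise its enzymes, and the work-up might then uncover an arrhythmia that was already there. We would count that as a new event.

How much of this would we need? If controls have roughly 8 events per 1,000 person-years, a ratio of 1.3 means about 2.4 extra, or roughly 250 to 300 excess cases among our patients. Hidden disease surfacing around biopsy would have to supply nearly all of them, making the first-year rate about four times that of controls, with no excess afterwards. Some early excess is plausible, but that much is unlikely. We have excluded recorded arrhythmias, and congestion looks different from fatty liver under the microscope. Dropping the first year or two would check this, and we would expect only modest attenuation.

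Next, liver patients see more doctors, so silent atrial fibrillation has more chances to be coded. Adjusting for prior admissions only partly handles that. It could trim our estimate, but to explain all of it, about a quarter of patients' recorded events would have to be ones missed in controls, and symptomatic arrhythmias tend to reach specialists in either group.

Finally, codes capture obesity and drinking poorly. Residual differences in body weight could explain a substantial share of a ratio this small. That matters for causation, but we asked whether the diagnosis marks risk, which it can do even if adiposity is the driver.

So we can claim that biopsy-diagnosed metabolic fatty liver marks a modestly higher long-term rate of diagnosed arrhythmia, about 30% above matched population controls after adjustment for recorded risk factors. Atrial fibrillation will probably account for most events. We cannot claim that liver disease causes them, that treating it would prevent them, or that the same figure applies to unbiopsied fatty liver.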